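A hasty reader of a Western blot takes a strong band seen with three suppliers' antibodies as identified three times over. It can still be the wrong protein, probably because the antibodies recognise overlapping regions and share a cross-reaction. An antibody against an unrelated region is more informative, since corroboration depends on tests having different ways to fail.

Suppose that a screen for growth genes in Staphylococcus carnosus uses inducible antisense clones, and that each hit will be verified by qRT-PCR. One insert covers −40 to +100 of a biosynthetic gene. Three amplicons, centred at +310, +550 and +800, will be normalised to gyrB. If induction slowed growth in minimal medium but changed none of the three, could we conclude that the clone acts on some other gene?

All three tests look at territory that the treatment does not directly touch. An effect that stays put escapes every such test, however many are added. The amplicons thus resemble the overlapping antibodies, although their shared error would hide a real effect instead of displaying a false one. A true growth gene could be struck from the list.

The conclusion would be premature. Antisense can strongly reduce the signal from its binding site while the remaining transcript looks almost normal, possibly because it outlasts a cut. Evidence across laboratories is mixed, so check each hit.

Simply moving to the untested region, as one would with an antibody, fails here, because an amplicon wholly inside it also detects the antisense and plasmid. Instead, bridge its edge, placing the primary assay's primers at about +10 to +30 and +160 to +200. A fall in this product alone indicates a local effect on the intended RNA. If it also holds steady despite antisense induction, measure protein or activity before rejecting the hit, since translation may still be blocked.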